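When does a control stop marking zero?

In mice, a drug can permanently tag neurons activated by a painful injection. Given early, it also tags neurons responding to handling and the needle, so saline controls score high and the contrast shrinks.

In immunology, a DNA strand used as a receptor blocker's inactive counterpart can itself dampen cell responses at high doses, making the blocker look weak. Both baselines already contain some of the effect being sought.

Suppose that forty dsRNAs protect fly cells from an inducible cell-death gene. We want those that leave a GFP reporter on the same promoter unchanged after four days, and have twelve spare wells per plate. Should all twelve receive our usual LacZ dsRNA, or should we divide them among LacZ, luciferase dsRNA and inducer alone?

The first layout lets one treatment define "unchanged", so anything that treatment does disappears from view.

| Comparator | Its own activity | What is understated |
|---|---|---|
| Saline injection | Activates neurons | Pain response |
| Control strand | Dampens responses | Blockade |
| LacZ dsRNA | May dim GFP | Expression loss |

Choose the divided layout. Limited evidence shows that a non-targeting dsRNA can lower reporter expression, possibly through one accidental match to a fly gene. Hits that equal it might protect cells merely by reducing the lethal protein. Induce all wells identically and compare per-cell brightness across independent experiments. Keep LacZ if all three groups agree well within your tolerance. If it alone is low, replace it and retest the hits.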